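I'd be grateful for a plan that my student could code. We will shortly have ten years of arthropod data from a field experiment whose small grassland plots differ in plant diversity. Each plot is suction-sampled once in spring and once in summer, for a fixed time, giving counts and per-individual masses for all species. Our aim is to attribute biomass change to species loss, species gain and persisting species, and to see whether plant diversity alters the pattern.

Your student should measure all change against the turnover between random halves of a single sample. Chance detection produces apparent turnover, and halves estimate it without including any between-year decline. A fixed-total reshuffle of two years does include decline, so subtracting it makes losses look too small. Halves have shown no detectable difference from field replicates in sampling like yours, albeit at just one site.

1. Merge spring and summer for each plot-year. With N individuals, draw k from Poisson(N/2), repeating until both halves would be occupied. Sample k individuals without replacement as A, leaving B.

2. Treat A versus B as lag zero. Record loss as minus the biomass of species exclusive to the first, and gain as the biomass of species exclusive to the second. Assign the rest of the difference to shared species.

3. Within loss and gain, calculate richness as the number of species lost or gained multiplied by mean biomass per species in their own community, with losses negative. What remains is identity.

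4. Partition between years with the halves already made, never the whole samples. Let years one to five each act as a start, and retain lags represented by two or more year pairs.

5. Apply sign(x)√|x| to each component. Fit lag, counting zero, crossed with plant diversity, and add random effects for plot, starting year and comparison year.

6. Run the model on 1,000 random subsets in which no plot-year appears twice. Summarise estimates by their median and their 2.5th and 97.5th percentiles.

7. Repeat with lag zero omitted. Graph the baseline and sample coverage over calendar years, because dwindling catches can lower both coverage and rare-species turnover between halves.

Present the results as biomass per half-sample. Read the lag slopes as change beyond sampling noise, and use their interaction with plant diversity to answer your second question.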